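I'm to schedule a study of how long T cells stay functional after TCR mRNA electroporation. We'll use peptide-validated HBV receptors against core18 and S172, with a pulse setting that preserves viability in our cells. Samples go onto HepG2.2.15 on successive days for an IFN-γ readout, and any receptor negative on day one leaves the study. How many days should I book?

Electroporation damage is the obvious worry, but our setting already spares the cells.

The calendar depends more on my having just one stimulus to define "functional". If a target offers barely any of an epitope, a working receptor can read as dead from the beginning.

HepG2.2.15 presents core18 well, but can fail to activate S172 TCRs that recognize other envelope-expressing cells. That may be low antigen meeting modest avidity, with cell background possibly involved. I could end up removing good S172 receptors on day one and blaming their mRNA.

One line's negative mustn't eliminate a TCR, so I'll book a pilot spanning antigen levels and backgrounds first. It needs HepG2.2.15, high-envelope HepG2-SML and S-transfected HLA-A2 HeLa, with antigen-negative partners for both backgrounds. I'll use TCR-positive effectors at 1:1 to 1:50, measure IFN-γ and viability, and allow 72 hours for the hepatoma plates. Then I'll schedule daily sampling until responses fade, using only targets that gave a specific response for the epitope concerned.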